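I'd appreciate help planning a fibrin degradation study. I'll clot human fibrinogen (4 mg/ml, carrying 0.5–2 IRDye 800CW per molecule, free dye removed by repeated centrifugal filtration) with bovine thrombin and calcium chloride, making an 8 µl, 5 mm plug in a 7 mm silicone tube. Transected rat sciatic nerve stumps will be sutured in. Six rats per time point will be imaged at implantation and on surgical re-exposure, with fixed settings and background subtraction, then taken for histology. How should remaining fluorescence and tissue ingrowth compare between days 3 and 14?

Fibrin works in a nerve guide because it polymerizes, supports cell attachment and can be digested, so the first thing to ask is whether labelled fibrin keeps those properties. The dye would have to block a substantial share of the polymerization or binding sites to prevent ingrowth. At 0.5–2 dyes on a 340 kDa protein with roughly two hundred lysines, that is unlikely. The stumps also leak the rat's own fibrinogen and fibronectin into the tube. Provided your plug clots normally, I would expect it to support regeneration.

Fluorescence imaging also assumes a label dilute enough for signal to follow amount. Your fibrinogen is about 12 µM, giving 6–24 µM dye across a plug roughly 1.4 mm thick. Some reabsorption and self-quenching are plausible, especially at the higher labelling ratio, and could make early loss look smaller. They would need to be severe to conceal digestion of most of the plug. Using one batch at about one dye per molecule keeps this modest.

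The signal must also leave when the fibrin is digested. Silicone is impermeable to the fragments, so they have to escape through the ends, and macrophages may retain some dye. This will probably make fluorescence lag behind degradation, but two weeks is long enough for considerable clearance over a few millimetres. Surgical re-exposure removes most of the variation from overlying tissue.

I would expect much of the implantation signal to remain at day 3, with a largely acellular fibrin bridge and only early invasion at the stumps. By day 14, fluorescence should be markedly lower, and a vascularized tissue cable containing Schwann cells should span the 5 mm gap in most rats, with axons extending well into or across it. Normalize each rat to its implantation image, and treat the remaining signal as an approximate measure of implanted fibrin, since newly deposited rat fibrin is unlabelled.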